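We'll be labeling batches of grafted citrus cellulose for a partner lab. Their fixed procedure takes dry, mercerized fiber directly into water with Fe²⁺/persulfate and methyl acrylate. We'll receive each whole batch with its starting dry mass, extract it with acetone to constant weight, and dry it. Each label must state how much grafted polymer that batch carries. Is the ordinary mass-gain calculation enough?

Their procedure asks reagents to penetrate a compacted material, and poor penetration makes things look less responsive than they are. Zebrafish embryos reportedly respond weakly to a dorsomorphin salt while in their egg envelopes, probably because less drug arrives. Similarly, this fiber grafts only a few percent without a day's soak, against over 80% with one, probably because drying closes its pores.

That may well happen here, but it would mislead you only if you were reporting what the fiber could achieve. Your labels describe what each batch contains, and a balance weighs all of it, accessible or not. A low figure would be a true one.

So use 100 × (extracted dry mass − starting dry mass) / starting dry mass, and report it as percent grafting, with no correction or extra runs.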